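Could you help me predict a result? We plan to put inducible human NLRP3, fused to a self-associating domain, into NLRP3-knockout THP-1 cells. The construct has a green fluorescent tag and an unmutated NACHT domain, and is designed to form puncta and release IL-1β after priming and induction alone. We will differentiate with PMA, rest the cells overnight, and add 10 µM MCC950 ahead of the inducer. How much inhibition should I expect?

The detail I would weigh most is that assembly is imposed by an added domain, whereas your drug acts by securing the inactive conformation. Pushing molecules together may destabilize that conformation, so an intact binding site need not mean an effective inhibitor.

Your self-associating tag could do this to the NACHT domain. You would then see less inhibition than usual, and might decide that the tag merely gathers pyrin domains and leaves NACHT idle.

In immortalized mouse macrophages, clustered fusions that need no trigger can be essentially unaffected by 10 µM MCC950, even when dosed before expression, probably because the closed state is loosened. They still respond to other NLRP3 inhibitors, so resistance does not establish a bypass. The evidence is narrow, and for human NLRP3 this is only a suspicion. I can't give you a percentage.

To settle it, image the cells and measure IL-1β with and without nigericin. Then titrate MCC950 from 0.1 to 10 µM, with nigericin-stimulated, unfused human NLRP3 as the positive control. Alongside it, try 1.5–6 µM CY-09 and 0.5–2.5 µM oridonin as starting ranges, keeping doses that spare a trimerized pyrin domain. If the fusion resists MCC950 but still uses NACHT, these should suppress it, as should a Walker A mutation that prevents ATP binding.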